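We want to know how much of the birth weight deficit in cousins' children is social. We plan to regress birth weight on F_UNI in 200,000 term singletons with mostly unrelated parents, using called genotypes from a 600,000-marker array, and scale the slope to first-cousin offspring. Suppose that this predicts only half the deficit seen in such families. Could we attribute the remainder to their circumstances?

You would be interpreting whatever an imperfect measure leaves unexplained. Noise in a predictor reduces the share credited to it, and subtraction hands that share to the rival explanation.

Here the noise is chance homozygosity at common SNPs, which F_UNI counts although the harmful recessives appear to be mostly rare. If that halves your slope, a wholly genetic deficit would look half social.

Estimate the genetic part with F_ROH, each person's total kilobases in autosomal homozygous runs over 1.5 Mb divided by 3,000,000. Include your covariates and at least ten principal components, then multiply the slope and its confidence limits by 0.0625. Results vary among labs, so check the explanation: if dilution accounts for your whole gap, var(F_ROH)/var(F_UNI) should be near one half, and using F_ROH should roughly close it.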